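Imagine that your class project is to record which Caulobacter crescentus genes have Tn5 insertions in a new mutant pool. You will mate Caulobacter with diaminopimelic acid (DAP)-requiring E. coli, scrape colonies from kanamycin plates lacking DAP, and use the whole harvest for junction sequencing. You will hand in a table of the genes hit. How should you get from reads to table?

Most people would begin by mapping the reads to the Caulobacter genome.

**1. What does that involve?**

Select reads containing the transposon end, trim it off, and align the remaining flanks. Keep confident, unique matches and look up the genes in which they fall.

**2. When would a pool made by mating need further checks?**

It would need them before being given to germ-free animals. Mice receiving only a Bilophila library made with MFDpir can have E. coli in their stool DNA despite selection without DAP, and recipient-specific qPCR misses it. In that setting you test the inoculum and the animals. Finding E. coli means reporting a mixed exposure and confirming key effects with a pure inoculum.

**3. Would donor DNA change this project's answer?**

No. The entire harvest goes to sequencing, and you are only listing Caulobacter genes. Flanks from the delivery plasmid or the E. coli chromosome do not align to this distantly related genome, so they drop out. Map the reads as usual and submit the table.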